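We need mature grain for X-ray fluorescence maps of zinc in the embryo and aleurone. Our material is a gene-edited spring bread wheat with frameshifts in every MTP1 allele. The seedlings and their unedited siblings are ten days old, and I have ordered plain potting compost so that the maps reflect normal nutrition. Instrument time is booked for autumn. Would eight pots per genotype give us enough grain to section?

Plain compost is the customary baseline, but it may leave you nothing to section, however many pots you fill. Wheat without MTP1 can accumulate enough floral zinc there to sterilise both sexes. Even soil with half that zinc yields no selfed grain.

Rinse the roots completely clean now and move both genotypes into 1:1 sand and perlite by volume. Until ripeness, feed three times weekly with the following solution.

- Limit ZnSO₄ to 0.005 µM.
- Supply, in mM, 5 KNO₃, 2 NaNO₃, 1.5 Ca(NO₃)₂, 1 MgSO₄, 0.5 KH₂PO₄ and 2.5 MES (pH 5.8).
- Supply, in µM, 25 FeEDTA, 5 KCl, 1 H₃BO₃, 0.6 MnCl₂, 0.2 CuCl₂ and 0.1 Na₂MoO₄.

The evidence comes from a few chemically induced mutants in one cultivar, so verify that your edited plants make pollen that blackens in iodine just before flowering. If they do not, assay anther zinc before adjusting anything. Warn the imaging facility to expect only around 15 mg/kg grain zinc, and describe your maps as representing restricted supply.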